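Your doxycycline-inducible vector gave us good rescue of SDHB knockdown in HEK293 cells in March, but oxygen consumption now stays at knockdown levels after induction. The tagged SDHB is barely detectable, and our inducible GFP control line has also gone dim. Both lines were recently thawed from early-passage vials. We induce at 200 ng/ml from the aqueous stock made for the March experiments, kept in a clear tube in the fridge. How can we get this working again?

The doxycycline has most likely degraded, since both lines have faded and aqueous stocks deteriorate with light and prolonged refrigeration. Make a fresh 1 mg/ml stock in water, filter it, and freeze single-use aliquots at -20°C in the dark.

Compare old and fresh stock on the GFP line at 200 ng/ml, adding a fresh 1,000 ng/ml well and an uninduced well. Read at 24 to 48 hours.

- If fresh stock restores GFP, induce SDHB for about 72 hours, replenishing every 48 hours, and confirm by blot before measuring oxygen consumption.
- If GFP stays dim, suspect loss or silencing of the inducible system. Check for mycoplasma and reselect with the appropriate antibiotics, or thaw another vial.

Should neither help, derive fresh pools from the original vector.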